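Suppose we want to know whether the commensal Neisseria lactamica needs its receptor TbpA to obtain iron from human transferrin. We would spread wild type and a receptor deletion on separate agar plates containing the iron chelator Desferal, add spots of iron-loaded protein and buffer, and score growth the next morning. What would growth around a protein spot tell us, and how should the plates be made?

Start from the iron available. Background cells have only the medium's iron. Cells at the spot also have whatever the preparation supplies, through the receptor or otherwise. An absent lawn therefore rules out only the medium as a sufficient source. Deleting the receptor exposes the other routes, so that mutant must set the chelator level.

Those routes matter in Moraxella catarrhalis O35E on brain heart infusion agar. At 20 µg/ml Desferal no lawn forms, but its TbpA mutant grows like wild type on transferrin. At 30–50, only wild type grows. Similar behaviour in your organism would hide receptor dependence.

So plate both strains at 10, 20, 30, 40 and 50 µg/ml. Go higher if the mutant or background grows, and lower if wild type fails. Keep a level where only wild type grows, and only on protein.

A student asks, "Can we count on that working, and what if it doesn't?"

It works in O35E, but your series must establish whether Neisseria has such a range. If nothing separates the strains, first try less protein or another preparation, though neither is a proven cure. Claim dependence only once the strains separate.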